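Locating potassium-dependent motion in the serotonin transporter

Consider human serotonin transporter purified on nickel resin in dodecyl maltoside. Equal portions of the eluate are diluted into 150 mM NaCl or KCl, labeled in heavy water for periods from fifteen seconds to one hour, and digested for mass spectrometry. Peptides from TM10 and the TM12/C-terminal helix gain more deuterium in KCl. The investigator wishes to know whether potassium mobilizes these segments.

Direct subtraction cannot settle this, because the eluate contributes imidazole. In this transporter, imidazole can raise exchange in these very segments in K+ while barely affecting them in Na+, so equal amounts need not cancel.

Dialyze into each buffer, preserving detergent and lipids, and confirm ligand binding. Measure both states with and without imidazole restored to carryover levels at matched pH. Only the increase surviving removal belongs to the ion swap. Real and additive-dependent increases can overlap, notably in TM12, so location alone proves nothing. No safe residual concentration is established.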